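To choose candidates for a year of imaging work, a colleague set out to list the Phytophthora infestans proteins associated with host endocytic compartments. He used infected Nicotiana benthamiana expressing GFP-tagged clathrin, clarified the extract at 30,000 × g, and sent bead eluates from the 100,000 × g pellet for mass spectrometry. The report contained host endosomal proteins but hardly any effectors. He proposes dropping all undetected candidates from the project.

The shortlist is premature, because he discarded the fraction likeliest to yield effectors. Clathrin-labelled compartments carrying them are recovered mainly at 30,000 × g, probably because plant endosomes retain clathrin. Finding endosomal proteins does not validate his choice, as captures from either pellet contain them.

He should repeat the detergent-free preparation, immunopurify the 30,000 × g pellet as his principal sample, and submit the faster pellet's eluate separately. Evidence across effectors is sparse, so he should compare each candidate's total and bait-normalized signal from equal tissue before dropping any.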